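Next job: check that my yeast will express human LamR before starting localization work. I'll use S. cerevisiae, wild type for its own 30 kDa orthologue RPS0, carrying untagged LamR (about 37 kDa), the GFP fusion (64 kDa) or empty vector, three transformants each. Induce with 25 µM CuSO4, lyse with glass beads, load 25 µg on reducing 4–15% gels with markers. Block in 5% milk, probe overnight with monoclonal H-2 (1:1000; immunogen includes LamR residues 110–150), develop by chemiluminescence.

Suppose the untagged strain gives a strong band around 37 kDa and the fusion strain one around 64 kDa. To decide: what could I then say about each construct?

The most obvious route to a false positive is that H-2 recognises a yeast protein. LamR and Rps0 are well conserved across the region containing the immunogen, so cross-reaction is plausible. To mislead you, though, the native protein would have to run at the LamR position and be missing from the empty-vector lanes. Rps0 at about 30 kDa should resolve from 37 kDa on your gradient gel, and even if it ran high, it would appear in all three strains. It also could not explain a band that moves to 64 kDa when you add GFP. That 27 kDa shift is strong evidence of identity.

A copper-induced yeast protein could escape the control if the empty-vector cultures were left uninduced. Giving every culture the same copper closes that gap, and such a protein would not change size with the construct anyway.

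What the controls cannot see is the state of the protein. A denaturing blot looks much the same whether LamR was folded or aggregated, and an antibody against LamR will miss free GFP released by cleavage. Either could mislead your later imaging, but neither undermines the evidence for expression. Substantial cleavage would often leave a LamR-sized band in the fusion lanes, although that fragment could be degraded.

Provided the bands are absent from the induced empty-vector lanes, you can say that both constructs are expressed: the untagged one makes human LamR of the expected size, and the fusion makes an apparently full-length LamR-GFP. A shared band near 30 kDa would most likely be Rps0 and would not change that conclusion. Folding, function and localization remain to be shown. I would go ahead with the localization work, checking with an anti-GFP blot that most of the GFP is in the 64 kDa species before assigning the fluorescence to LamR.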